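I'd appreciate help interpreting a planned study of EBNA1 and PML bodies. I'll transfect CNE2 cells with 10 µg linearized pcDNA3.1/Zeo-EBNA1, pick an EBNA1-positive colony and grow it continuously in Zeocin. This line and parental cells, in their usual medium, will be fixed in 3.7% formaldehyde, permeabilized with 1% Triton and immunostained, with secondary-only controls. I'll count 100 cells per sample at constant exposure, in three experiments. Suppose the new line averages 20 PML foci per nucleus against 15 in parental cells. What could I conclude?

Your two samples differ in more than EBNA1, since only one grows in Zeocin. This bleomycin-family drug breaks DNA, and the resistance protein, which works by binding it, does not always protect completely. PML bodies multiply after DNA damage, so continuous selection could plausibly supply your whole increase of five foci, or about 33%. Secondary-only controls and constant exposure would not reveal that.

You are also comparing one clone with a mixed population. Differences in ploidy, cell-cycle distribution or baseline PML expression could readily be this large, and three experiments simply remeasure the same clone. The direction adds to my doubt, because EBNA1 is known to promote PML degradation in nasopharyngeal carcinoma cells, which predicts fewer bodies.

You could conclude only that this clone, in Zeocin, has more PML foci than untreated parental cells. Drug stress or clonal variation is a likelier explanation than EBNA1, and could even be masking a decrease. Compare several EBNA1 clones with identically selected empty-vector clones, both in Zeocin and after several passages without it, confirming EBNA1 expression and staining for γH2AX. Then test whether silencing EBNA1 reverses the difference, or whether transient expression without selection reproduces it.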